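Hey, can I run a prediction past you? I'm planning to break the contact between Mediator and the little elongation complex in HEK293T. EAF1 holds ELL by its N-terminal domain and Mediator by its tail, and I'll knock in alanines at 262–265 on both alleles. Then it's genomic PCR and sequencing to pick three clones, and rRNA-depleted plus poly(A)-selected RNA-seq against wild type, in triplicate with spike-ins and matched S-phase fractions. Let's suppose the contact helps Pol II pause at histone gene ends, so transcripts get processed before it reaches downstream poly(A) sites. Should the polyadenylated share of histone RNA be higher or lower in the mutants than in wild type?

Let's ride along with Pol II on a replication-dependent histone gene in S phase. The gene is short, so we reach its end in well under a minute. Our RNA now displays its stem-loop and downstream element, and while we pause, SLBP and U7 snRNP arrange cleavage, releasing a message without a tail. If we weaken the pause, we sometimes leave before that happens and transcribe a downstream poly(A) signal, giving the polyadenylation machinery its chance.

Could the alanines instead stop the little elongation complex from assembling? As newly made EAF1, we fold our N-terminal domain and grip ELL with it. Residues 262–265 lie far away in the tail, so four substitutions would have to destabilize the protein or disrupt a separate binding domain. That is unlikely, and we should still join the complex while losing our hold on Mediator. An ELL co-immunoprecipitation would document this, but the prediction needn't wait for it.

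Now let's follow the RNA until harvest. With a normal stem-loop end, we last tens of minutes and are cleared quickly when replication stops. With a poly(A) tail, we can outlast S phase. A culture with far fewer replicating cells could therefore show a higher polyadenylated share without any processing defect, but matching S-phase fractions deals with that. Prompt lysis of growing cells then preserves the balance we had in the dish.

So we should expect a higher polyadenylated share in the mutants, probably still a minority of histone RNA because U7 processing remains intact. We should see spike-in-normalized histone signal rise in the poly(A)-selected libraries relative to the rRNA-depleted ones, which capture both forms. The rRNA-depleted libraries should also show more reads beyond the normal cleavage site relative to the gene body, even if total histone RNA changes little.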